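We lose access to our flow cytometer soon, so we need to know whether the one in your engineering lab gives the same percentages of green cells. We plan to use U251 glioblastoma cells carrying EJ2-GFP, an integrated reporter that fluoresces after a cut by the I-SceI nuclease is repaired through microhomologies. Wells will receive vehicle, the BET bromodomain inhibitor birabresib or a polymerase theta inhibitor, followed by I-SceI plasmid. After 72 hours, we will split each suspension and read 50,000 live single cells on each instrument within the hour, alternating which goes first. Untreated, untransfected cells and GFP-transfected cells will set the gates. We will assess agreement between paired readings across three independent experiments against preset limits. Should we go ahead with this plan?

Microhomology reporters usually give few green cells, often around one percent or less, so counting precision comes first. At one percent, 50,000 cells yield 500 positives, with a relative counting error of about 4.5%. If an inhibitor lowers the frequency to 0.2%, there are 100 positives and the error is 10%. The difference between two readings would then scatter by about 0.06 and 0.03 percentage points, respectively. Across several conditions and three experiments, that is precise enough to expose a practically important disagreement.

Birabresib could lower the green fraction for reasons unrelated to repair, because BET inhibition alters transcription and proliferation and might reduce expression of the nuclease or reporter. That would matter for a claim about mechanism. Here, however, both instruments sample the same suspension, so any change in cutting, transfection or survival is present in both readings. Lower values from either inhibitor usefully extend the range being compared.

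The cytometers may also differ in lasers, filters and detector sensitivity, which could move dim or autofluorescent cells across a gate. Negative and GFP-positive controls place the boundary on each instrument's own scale, and repaired cells at 72 hours are generally well separated from background. If one instrument nevertheless misses dim cells in treated wells, the paired readings will show it, and that is exactly the kind of difference the comparison is meant to detect.

Finally, samples could change between readings. GFP has a half-life of roughly a day, and new signal requires repair, expression and chromophore maturation, so less than an hour adds little to a 72-hour experiment. Gating on live single cells limits the influence of death and clumping, while alternating the order prevents any remaining drift from consistently favouring one machine.

None of these concerns is likely to distort the comparison. Split samples, independent repeats and preset limits directly test whether the two cytometers give the same percentages in this assay, and there is good reason for confidence in the design. Go ahead as planned.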